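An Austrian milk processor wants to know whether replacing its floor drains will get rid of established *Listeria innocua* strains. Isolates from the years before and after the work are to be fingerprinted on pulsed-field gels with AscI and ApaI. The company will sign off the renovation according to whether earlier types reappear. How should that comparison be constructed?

Include every good AscI pattern from both periods. A survivor is detected only when its earlier and later isolates both enter the comparison. Some long-recurring dairy types give no usable ApaI pattern, so requiring both profiles erases them and can make the renovation look successful. Therefore, digest fresh plugs of any failures with each enzyme beside a control that ApaI cuts. If only those isolates fail ApaI again, try matching by AscI first, noting "ApaI non-typeable" without treating it as identity. Withhold sign-off until they have been compared too.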